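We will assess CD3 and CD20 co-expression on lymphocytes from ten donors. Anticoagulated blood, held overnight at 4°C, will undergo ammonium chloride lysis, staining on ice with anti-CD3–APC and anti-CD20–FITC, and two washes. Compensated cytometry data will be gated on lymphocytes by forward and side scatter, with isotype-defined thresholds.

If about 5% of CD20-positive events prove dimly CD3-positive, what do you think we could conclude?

Without a singlet gate, some T cells stuck to B cells could be recorded as double-positive events. Each pair, however, would carry a whole T cell's CD3 and appear about as bright as ordinary T cells. Pairs therefore explain a distinctly dim population poorly. Compare its intensity with the T-cell peak in the same tube and exclude bright events from the count, adding an area-versus-height gate if available.

Provided the signal lies well below that peak, you could conclude that about 5% of CD20-positive lymphocytes show weak surface CD3 staining after overnight storage. That describes the stored cells, without establishing that they made the CD3 themselves or carried it in circulation.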